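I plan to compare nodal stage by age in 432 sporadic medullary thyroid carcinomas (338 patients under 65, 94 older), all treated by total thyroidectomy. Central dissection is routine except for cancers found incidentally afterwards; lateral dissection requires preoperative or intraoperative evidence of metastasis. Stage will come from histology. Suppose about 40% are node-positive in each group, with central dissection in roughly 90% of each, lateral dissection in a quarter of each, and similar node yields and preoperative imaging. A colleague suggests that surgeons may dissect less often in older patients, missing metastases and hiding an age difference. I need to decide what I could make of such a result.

Histological staging relies on the involved nodes having been removed, so my colleague's mechanism is reasonable. For it to hide an age difference, though, older patients would need to be sampled less thoroughly. Here the central and lateral dissection rates, node yields and imaging are all similar, so the proposed imbalance is absent.

Could the undissected patients still conceal something? They number about nine older and 34 younger patients. If every one of those older patients had metastases and none of the younger ones did, I would be missing a gap of about ten percentage points. That is an implausible extreme, particularly as incidental cancers tend to be small. Even an occult rate of 30% against 10% would shift the comparison by only two points.

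I also wonder whether selective lateral dissection suits this tumour. It assumes that important disease shows on imaging or at surgery, whereas medullary carcinoma can seed small lateral deposits. I may therefore undercount N1b disease in both groups. However, most patients with lateral spread also have central spread and would already count as node-positive. Hiding an age difference would require substantially more occult, lateral-only disease in one group, and nothing here suggests that.

I would read the result as showing similar histological node positivity in older and younger surgically treated patients, with less frequent dissection an unlikely explanation. I would report the dissection rates and yields alongside it, list patients without sampled nodes separately, and repeat the comparison among those dissected. With 94 older patients, the 95% interval on the difference is roughly 11 percentage points either way, so I could argue against a large age difference while leaving room for a modest one.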